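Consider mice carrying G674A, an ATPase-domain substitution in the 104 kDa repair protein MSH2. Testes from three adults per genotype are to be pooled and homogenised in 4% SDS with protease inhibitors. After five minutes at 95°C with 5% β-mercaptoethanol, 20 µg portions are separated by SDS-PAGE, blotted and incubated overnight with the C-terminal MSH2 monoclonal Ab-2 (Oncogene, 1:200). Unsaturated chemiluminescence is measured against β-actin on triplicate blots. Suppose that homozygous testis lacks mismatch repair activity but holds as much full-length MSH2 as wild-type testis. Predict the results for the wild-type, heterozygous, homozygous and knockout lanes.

A western blot reports how much of an epitope is present at a given size, so let's ask what has to hold for that to equal the amount of MSH2. Repair activity doesn't enter into it, because we have boiled and reduced the protein in SDS.

First, we rely on the antibody binding mutant and wild-type protein equally. Could G674A weaken binding? Any effect through altered folding or nucleotide state disappears on denaturation, so the substitution would have to fall within the short linear epitope itself. Residue 674 is about 260 residues from the end of a roughly 935-residue protein. Even if a large C-terminal immunogen included it, an epitope covers only around five to fifteen residues, and the change adds a single methyl group. We can't strictly exclude an overlap, but a substantial loss of signal is unlikely.

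Second, a mouse monoclonal behaves most simply on cultured cell lysates, which contain no mouse immunoglobulin. Our testes do contain some, and an anti-mouse secondary can detect it. After reduction, though, IgG runs as chains of about 50 and 25 kDa, far below MSH2. The heavy chain should also resolve from actin at 42 kDa, and the knockout lane will reveal any background at 104 kDa.

Now we can draw the lanes. A glycine-to-alanine change adds only 14 Da, so the mutant and normal proteins migrate together. The heterozygote has two alleles that each supply a normal amount of protein, and their products add into one band.

We expect a band at about 104 kDa with approximately equal MSH2-to-actin ratios in the wild-type, heterozygous and homozygous lanes, and no MSH2 band in the knockout, or roughly 1, 1, 1 and 0. Actin should be similar in all four. The homozygote will look normal on the blot even though its MSH2 cannot support repair.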